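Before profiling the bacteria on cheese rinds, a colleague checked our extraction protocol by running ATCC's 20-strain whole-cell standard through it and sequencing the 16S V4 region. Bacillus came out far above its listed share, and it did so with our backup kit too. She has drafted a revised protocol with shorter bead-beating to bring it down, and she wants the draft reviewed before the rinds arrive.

The revision could underrepresent tough rind bacteria just to match one product's label. This mix can give about five times its nominal Bacillus share with methods that work well elsewhere. Leave lysis unchanged, and extract it alongside another supplier's whole-cell mock, in duplicate with both kits. If both recover the second mock within roughly threefold of its copy-number-adjusted composition, report the shared ATCC distortion and judge the kits on the second. If both mocks fail, examine the shared steps. The excess is unexplained and thinly documented, so try another lot too.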